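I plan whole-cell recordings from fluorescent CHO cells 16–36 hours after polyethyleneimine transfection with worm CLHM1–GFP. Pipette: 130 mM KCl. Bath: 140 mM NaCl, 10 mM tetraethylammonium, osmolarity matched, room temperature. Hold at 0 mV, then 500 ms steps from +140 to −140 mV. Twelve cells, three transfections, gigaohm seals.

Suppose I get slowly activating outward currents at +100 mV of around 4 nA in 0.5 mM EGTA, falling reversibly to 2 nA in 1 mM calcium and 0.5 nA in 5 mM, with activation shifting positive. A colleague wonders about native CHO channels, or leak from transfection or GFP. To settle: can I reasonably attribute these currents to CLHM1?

Let's ask what else could supply 4 nA at +100 mV, roughly 40 nS. A gigaohm seal passes only 0.1 nA. EGTA can loosen seals, and polyethyleneimine can injure membranes, so calcium-sensitive leak is conceivable. But leak should be nearly instantaneous and linear, with comparable inward current at −100 mV. It would not activate slowly or shift its activation with calcium. GFP forms no pore, although the tag could modify gating.

What about native channels? CHO cells have little voltage-gated current, and tetraethylammonium suppresses potassium channels further. Matched osmolarity limits swelling-activated chloride current, which tends to inactivate at strongly positive voltages anyway. A magnesium-free KCl pipette could unmask TRPM7, but we would expect a few hundred picoamps as a rough estimate, without slow activation during steps. Native connexin hemichannels are the closest mimic in low calcium, but are unlikely to supply nanoamps consistently in these cells.

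So yes, we can reasonably attribute these currents to CLHM1. Their size, slow activation, reversible eightfold suppression and positive gating shift all fit this channel family. A few GFP-only cells, transfected and recorded identically, would document the background for your colleague, and we should expect it to be small.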